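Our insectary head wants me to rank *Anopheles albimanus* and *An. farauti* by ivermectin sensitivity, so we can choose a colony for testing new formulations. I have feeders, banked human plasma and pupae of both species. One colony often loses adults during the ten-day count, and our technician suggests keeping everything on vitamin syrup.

Would identical plasma meals make the ranking fair? They might not, because plasma's bias can reverse between species: dose for dose, it spares more *An. dirus* than whole blood does, but fewer *An. minimus*. Both my colonies therefore need fresh whole blood.

Constant vitamins could likewise inflate just one colony's LC50. I will supplement for 48 hours from emergence and then use plain 10% sucrose, which should limit that shift and may still reduce background deaths. My species could behave differently, so each gets an unsupplemented comparison group.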